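Autophagy assays are meant to measure cellular recycling, by blocking breakdown and counting the fluorescent spots that accumulate. Long drug exposures, however, change the count even in cells incapable of autophagy, possibly by disturbing other processes.

Ionophores are meant to reveal whether an enzyme moves charge across a membrane, since collapsing the opposing gradient should speed it up. But valinomycin can also inhibit a nitric oxide reductase directly, hiding the acceleration. In both assays, a reagent reaches the readout by two routes, and the analysis allows for one.

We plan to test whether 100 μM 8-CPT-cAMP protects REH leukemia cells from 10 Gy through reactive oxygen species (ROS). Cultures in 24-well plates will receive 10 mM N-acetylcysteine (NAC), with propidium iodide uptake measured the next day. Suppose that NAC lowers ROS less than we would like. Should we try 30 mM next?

Here too, everything a blocker changes will be charged to its intended target. NAC is the blocker and death is the readout, so any additional killing will pass for lost protection and falsely imply ROS dependence.

Such killing does occur in these cells, probably in part through the cAMP sensor EPAC and calcium. Unlike valinomycin's side effect, it escapes a test of the blocker alone. NAC and 8-CPT-cAMP are tolerated separately, but together they kill about a third or more of unirradiated cells at 10 mM NAC, and most at 30 mM.

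Change the scavenger instead. Give 100 μM ascorbate for one hour, add the agonist, and irradiate 45 minutes later. Confirm that ROS are suppressed two hours afterwards. Run vehicle, agonist, ascorbate and the pair with and without irradiation, and interpret protection only if the unirradiated pair is nontoxic.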